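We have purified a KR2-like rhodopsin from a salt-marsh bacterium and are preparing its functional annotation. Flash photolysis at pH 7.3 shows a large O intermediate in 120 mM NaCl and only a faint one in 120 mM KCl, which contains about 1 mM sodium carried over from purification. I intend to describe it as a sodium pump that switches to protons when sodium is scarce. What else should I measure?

A faint O signal in KCl can come from potassium itself, which KR2 pumps weakly. Prepare a potassium-free sample with non-transported N-methyl-D-glucamine, keeping the same 1 mM sodium, pH and ionic strength. Any extra O in KCl points to potassium. Findings differ among laboratories and your homologue may differ too, so check by titrating potassium at constant sodium and confirming transport electrically. Leave protons out of the annotation until you have tested currents against intracellular pH. O can fade while transport stays the same, so its loss cannot establish a switch.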